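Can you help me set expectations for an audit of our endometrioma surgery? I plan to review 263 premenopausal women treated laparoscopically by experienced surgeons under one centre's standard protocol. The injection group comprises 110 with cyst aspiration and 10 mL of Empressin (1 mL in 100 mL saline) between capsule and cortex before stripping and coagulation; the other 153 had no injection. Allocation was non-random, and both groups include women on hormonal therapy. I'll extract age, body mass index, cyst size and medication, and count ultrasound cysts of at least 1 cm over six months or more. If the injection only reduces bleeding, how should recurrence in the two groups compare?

Recurrence arises from residual endometriotic tissue or new lesions over months to years, whereas dilute vasopressin constricts vessels for well under a few hours. If its only effect is less bleeding, with equally complete excision, it has no substantial route to changing recurrence.

Non-random allocation could still separate the groups, most plausibly through hormonal therapy. As a rough illustration, if recurrence were 10% with suppression and 25% without, a 20-point imbalance in hormone use would create only a 3-point difference. Producing a 10-point gap would require an imbalance of nearly 70 points. Age, body mass index and cyst size are likely to contribute less. With one protocol, experienced surgeons and treated women in both groups, such extreme imbalance is unlikely, and it would be visible in the extracted data.

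Follow-up also matters, because six months is only a minimum. If injection was adopted later, uninjected women could have had longer to develop cysts. Nothing stated indicates this, and operation and scan dates will readily show it. The 1 cm threshold may also admit functional cysts, but with the same ultrasound criteria this should affect both groups similarly.

Recurrence should therefore be about the same in both groups over comparable follow-up. At an illustrative rate of 15%, that means roughly 17 of 110 injected women and 23 of 153 uninjected women, with chance alone allowing a difference of about 9 percentage points either way. The comparison should use time to recurrence, adjusted for the recorded factors. A small gap would fit a purely haemostatic effect. A large reduction that survives adjustment would not be well explained by these baseline differences and would suggest something more, such as hydrodissection allowing more complete stripping, although an audit could not prove that mechanism.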